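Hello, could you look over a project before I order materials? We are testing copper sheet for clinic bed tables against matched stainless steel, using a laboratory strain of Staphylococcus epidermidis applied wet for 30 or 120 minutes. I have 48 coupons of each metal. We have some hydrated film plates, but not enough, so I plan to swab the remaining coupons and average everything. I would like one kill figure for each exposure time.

Please keep the two kinds of count apart. They would almost match on steel, but films can recover 100–1,000 times more colonies from copper, apparently because injured cells revive on gel and perish when swabbed and vortexed. Your average would largely reflect how many films you had.

Here is my plan.

1. Buy enough films to give each combination of metal, time and method twelve coupons. Sample equal areas once each, with the same medium and incubation.
2. Pilot the inoculum so films are countable, and plate every drop of swab liquid. Zeros mean below detection and give only lower bounds on kill.
3. For each method and time, report mean log10(steel count) − mean log10(copper count). Swabs are closer to standard efficacy tests, while films reveal more survivors.
4. For each metal, subtract the mean log10 swab count from the mean log10 film count. Copper's gap minus steel's estimates the copper-specific effect. A large steel gap suggests faulty collection.
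5. Split a spare swab's liquid between film and agar to check for a medium effect.

Nobody yet knows which figure better predicts transfer to patients' hands, so publish both.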